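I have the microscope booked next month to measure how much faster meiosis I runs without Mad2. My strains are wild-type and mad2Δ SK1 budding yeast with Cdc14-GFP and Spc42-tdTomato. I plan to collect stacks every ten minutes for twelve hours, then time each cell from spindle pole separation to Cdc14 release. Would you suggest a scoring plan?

Use that month to make Rec8-GFP Mtw1-tdTomato diploids. Cdc14 release frequently comes before metaphase kinetochore splitting in mad2Δ, though not in wild type or mad3Δ, so it would inflate the acceleration.

Note three frames per cell: when scattered kinetochores regroup, when the cluster becomes two, and when bulk Rec8 falls sharply and stays low. The third is anaphase I, even though some Rec8 remains near centromeres. Present both successive intervals beside their sum. Deleting MAD2 stretches the first while shortening the second, and starting at pole separation could miss that stretch.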